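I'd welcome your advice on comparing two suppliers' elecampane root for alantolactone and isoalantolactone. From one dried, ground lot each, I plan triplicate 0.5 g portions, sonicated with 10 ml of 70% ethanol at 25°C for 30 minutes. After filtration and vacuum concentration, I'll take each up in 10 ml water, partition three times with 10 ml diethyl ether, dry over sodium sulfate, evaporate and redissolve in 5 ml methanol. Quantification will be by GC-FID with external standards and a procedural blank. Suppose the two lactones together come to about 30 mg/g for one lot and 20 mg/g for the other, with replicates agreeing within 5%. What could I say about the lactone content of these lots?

Let's put the amounts on the board first. At 30 and 20 mg/g, our half-gram portions yield 15 and 10 mg of lactones, or 1.5 and 1.0 mg/ml in the extraction solvent. Could 10 ml be too little to dissolve what is there? These lactones are poorly soluble in water but dissolve readily in ethanol-rich mixtures, so saturation at these concentrations is unlikely. A solubility ceiling would also push both lots towards the same value, whereas we see a clear gap.

Next we ask what stays behind. A single sonication leaves some lactone in the particles, and the wet cake holds some extract. If it retains roughly 1 ml and we don't rinse it, we lose about 10%, but similarly for both lots. To create the whole difference, recovery from one lot would have to be only two-thirds of that from the other. That is unlikely for comparably dried and ground roots treated identically.

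Then we follow the workup. Three ether partitions strongly favour these lipophilic compounds, and they are far less volatile than the solvents, so gentle evaporation should lose little. Agreement within 5% doesn't prove complete recovery, but it does argue against erratic losses anywhere near the size of our gap.

So we can say that the first lot yields about 3% combined alantolactone and isoalantolactone by weight and the second about 2%, making the first roughly one and a half times as rich. We should report these as contents extractable by this method, with re-extraction of the residue and a spike recovery if we want to claim absolute totals. The difference between these two lots is credible, although one lot each cannot tell us whether either supplier is consistently better.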